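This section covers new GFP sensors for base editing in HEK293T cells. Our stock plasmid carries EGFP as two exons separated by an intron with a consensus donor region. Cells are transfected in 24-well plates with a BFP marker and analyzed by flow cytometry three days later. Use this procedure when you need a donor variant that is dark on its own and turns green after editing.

1. Check the last exon base, donor dinucleotide and intron positions three to six against consensus, because their combination determines the signal.

2. **Build in two hits: both donor bases, or one plus a flank.** A lone donor change leaves many cells green, potentially almost as many as the parent. Strong flanks and high copy number probably compensate.

3. Arrange for one edit to remove one hit. The remaining hit is tolerated, so canonical repair is unnecessary.

4. Clone several candidates and their edited forms, and transfect without editor, including BFP and the parent. Retain pairs with background-level off and strong on states. Testing is required because these rules derive from a single overexpressed intron.

5. Divide percent positive with editor by percent positive for the cloned on state, identically gated, to account for that product's ceiling. Record intensity, since percentages saturate.

6. Confirm that nickase or nuclease alone is negative, so that signal reflects base editing.

7. Sequence edited reporters, then clone and test bystander products, because neighboring exon edits can extinguish EGFP.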